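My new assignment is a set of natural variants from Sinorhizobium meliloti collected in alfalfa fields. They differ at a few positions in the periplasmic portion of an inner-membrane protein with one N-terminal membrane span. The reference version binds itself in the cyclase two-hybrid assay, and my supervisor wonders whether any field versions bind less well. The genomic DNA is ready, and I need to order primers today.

Where the forward primer sits matters most. Starting at the first codon would preserve topology, but a membrane-bound fusion can be so strongly positive that weak and tight binders look alike. I might wrongly call all this variation neutral.

So my main primer goes where the membrane span emerges into the periplasm, and the product runs to the end of the gene. With T18 or T25 in front and no export signal, it will stay cytoplasmic, which is what I want. Each allele gets paired with itself. I'll order the start-codon primer too, for comparison, but won't let those blue spots erase a defect in the fragment.

The reference fragment must clearly beat the vector controls before I read anything else, and faint alleles need a blot to show that the protein survives. Essential disulfides, periplasmic cofactors or pairing through the span would rule this design out.

I can't assume such a lightly tested approach transfers to rhizobia. In-cell crosslinking of complete proteins, both faint and normal alleles, will be my check.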